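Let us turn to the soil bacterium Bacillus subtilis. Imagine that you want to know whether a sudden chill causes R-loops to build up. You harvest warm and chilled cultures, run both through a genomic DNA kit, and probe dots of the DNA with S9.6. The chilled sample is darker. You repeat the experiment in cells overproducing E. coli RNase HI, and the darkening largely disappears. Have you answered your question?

You have not, because this antibody also sees double-stranded RNA, and the kit's RNase A may spare it. In E. coli, that RNA can track R-loop trouble, rescue included. For Bacillus, you have to check.

So divide each sample equally in two. Clear the duplex RNA from both halves with RNase III, and give one half RNase H as well. Blot them side by side. The half that received both should be almost clean. Subtract it from its partner, and you have the only signal you may call hybrid. Now compare warm with chilled.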